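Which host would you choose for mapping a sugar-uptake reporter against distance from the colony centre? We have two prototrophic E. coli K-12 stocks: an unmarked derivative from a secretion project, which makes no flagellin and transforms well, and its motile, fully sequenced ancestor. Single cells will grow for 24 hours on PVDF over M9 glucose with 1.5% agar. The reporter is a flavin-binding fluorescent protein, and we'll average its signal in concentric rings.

Many people would worry about dark, oxygen-starved interiors, but flavin-binding reporters don't need oxygen to mature.

More relevant is that your rings presume orderly outward growth on a sheet laid over the gel. Covering a surface replaces the conditions that made it confining, so whatever can move under its own power may start to spread unevenly.

The ancestor does this on PVDF. In its misshapen colonies, one ring would pass through both edge and interior, smearing a sharp band of expression into an apparently gentle gradient.

Take the derivative. Even 1.5% agar leaves E. coli mobile on a filter, whereas a ΔfliC strain forms reproducible, axially symmetric colonies. Confirm that your stock really has a clean fliC deletion, and make one in the ancestor if it doesn't. There's no need to remove flu or fimA. Put the reporter and all its controls into that background, then check at 24 hours that outlines are circular and heights agree across directions before drawing any rings.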